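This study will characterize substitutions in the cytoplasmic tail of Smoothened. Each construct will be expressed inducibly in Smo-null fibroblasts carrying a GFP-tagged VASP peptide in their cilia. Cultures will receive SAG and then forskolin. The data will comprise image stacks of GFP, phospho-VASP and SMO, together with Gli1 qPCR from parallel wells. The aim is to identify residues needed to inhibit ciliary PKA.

Reporter suppression and Gli1 induction will be predicted and scored as separate outcomes. Inferring one from the other would misclassify mutants such as W622A/R632A/R633A, which can suppress phospho-VASP without activating transcription.

Each construct will be compared with null, wild-type and A635S cells, with ciliary SMO matched among expressing lines. A635S, designed to convert the pseudosubstrate into a substrate, will be the reference for weakened suppression and will not be required to equal the null. Because laboratories have not obtained uniform results, the analyst must first verify how these controls behave here.

Cilia will be outlined on summed GFP images, and masks expanded by about ten pixels to define a background ring. The endpoint will be ring-subtracted mean phospho-VASP over ring-subtracted mean GFP, averaged per biological replicate.

Mutants that suppress without inducing Gli1 will be reported with both findings and tested with pertussis toxin, using SSTR3 to confirm that the treatment worked. A low ratio will not count as proof of normal PKA binding or pathway activation.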